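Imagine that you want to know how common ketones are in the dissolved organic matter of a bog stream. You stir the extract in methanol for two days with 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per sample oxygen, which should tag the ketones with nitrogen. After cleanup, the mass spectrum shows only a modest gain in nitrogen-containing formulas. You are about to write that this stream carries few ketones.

Fifty equivalents is the number that should stop you. In natural organic matter, labeling can peak and then fall, so this much reagent may halve the signal and mimic an underdose. The cause is unknown and the evidence is narrow, so test your own extract. Run ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10 beside reagent-free controls. Keep the dose at which both nitrogen-containing signal and extracted nitrogen peak. If you need more conversion, stir for a week at that dose and accept lower carbon recovery. Only then interpret the ketone count.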